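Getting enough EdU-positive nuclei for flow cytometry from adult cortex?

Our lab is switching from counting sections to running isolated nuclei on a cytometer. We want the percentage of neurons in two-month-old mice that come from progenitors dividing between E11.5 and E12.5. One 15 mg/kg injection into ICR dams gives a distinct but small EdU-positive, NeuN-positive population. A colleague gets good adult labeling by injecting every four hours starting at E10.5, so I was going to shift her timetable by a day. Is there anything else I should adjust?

Best answer: Adjust the timetable itself. The cytometer still needs mice that survive birth and nursing, and tolerance appears to depend on embryonic stage. Your colleague probably rears a little over half her pups. A day later, the same injections can leave almost none, through stillbirth or abandonment, so tight S-phase coverage would gain you nothing.

Give four intraperitoneal injections of 15 mg/kg at noon on E11.5, 18:00, midnight and 06:00, counting noon on the plug day as E0.5. Keep the ICR mothers. This schedule yields viable pups, but the survival rate is uncertain, so record losses in pilot litters through weaning. If they are heavy, use fewer injections with longer gaps. Don't count on halving each dose at the old frequency, because nobody has established whether the drug or the handling is responsible.

Then check labeling at birth against a single pulse. Roughly fivefold more is a guide for subplate, though whole cortex may differ. In adults, divide double-positive nuclei by all NeuN-positive nuclei. Dissect consistently, since coverage varies by layer and rostrocaudal level.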